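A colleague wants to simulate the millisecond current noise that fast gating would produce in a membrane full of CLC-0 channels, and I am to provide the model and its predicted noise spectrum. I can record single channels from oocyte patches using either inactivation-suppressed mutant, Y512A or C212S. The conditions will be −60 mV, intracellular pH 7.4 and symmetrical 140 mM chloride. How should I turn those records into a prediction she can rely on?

I should use C212S and exclude every zero-current event longer than 50 ms before extracting any rates. Y512A still closes both pores frequently here, and some of those closures are short enough to hide in the tail of the fast ones. If I removed only obvious gaps, I could hand over too low an opening rate and open probability, distorting the predicted spectrum. C212S gives essentially no closures beyond 100 ms, but it gets the cutoff too.

1. I will inspect a copy filtered at 5 Hz to reveal long closures.
2. I will idealize a separate copy, filtered at 100 Hz, into three levels, and confirm that the fast zero-current time constant τ is about 10 ms. If so, the cutoff costs under 1% of fast closures.
3. I will remove the events over 50 ms, including their share of total time, and calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂) from the remaining times with zero, one and two pores open.
4. Either pore can end a fast closure, so the opening rate is α = 1/(2τ), and the closing rate is β = α(1 − Po)/Po.
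5. For N independent active pores of current i, I will predict a Lorentzian spectrum with corner frequency (α + β)/(2π) and total variance Ni²Po(1 − Po).

Is this certain to isolate the fast gate? No. Any slow closures under 50 ms stay in, and this cutoff has not been shown to outperform others. I can assess it by plotting zero-current dwell times and comparing occupancies with (1 − Po)², 2Po(1 − Po) and Po², before and after exclusion. If a mismatch or clear second component persists, I will fit additional closed states. Matching occupancies would not identify the brief closures, since independent pores with an extra state match as well.

I will build the model on C212S cut at 50 ms, and send it with the fraction of time excluded and the predictions for cutoffs from 40 to 100 ms.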